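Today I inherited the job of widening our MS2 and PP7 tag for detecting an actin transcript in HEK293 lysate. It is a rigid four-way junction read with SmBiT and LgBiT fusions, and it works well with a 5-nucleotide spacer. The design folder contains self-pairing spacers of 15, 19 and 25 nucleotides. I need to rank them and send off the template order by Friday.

The natural first move is to take the 15, reasoning that ten extra nucleotides at 33 degrees each make nearly a whole turn. But those ten form both sides of a duplex, so I would be counting the twist twice. I should use pairs = (spacer length − 5)/2, once folding each whole tag confirms it.

That gives me 5, 7 and 10 added pairs. The rotations are about 165, 230 and 330 degrees, and at 0.28 nm per pair the extensions are 1.4, 2.0 and 2.8 nm. Orientation takes priority, so my ranking is 25, then 19, then 15. I expect the 25 to be dimmer than our current tag, while the 15 may sit at background whatever glycine-serine linkers I use.

The conversion is an inference from a single scaffold family, so I'll order every odd length from 5 to 29, in both hairpin orders. I'll compare them at matched RNA amounts against no-RNA wells, look for a dip and a recovery, and check anything dark for misfolding.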